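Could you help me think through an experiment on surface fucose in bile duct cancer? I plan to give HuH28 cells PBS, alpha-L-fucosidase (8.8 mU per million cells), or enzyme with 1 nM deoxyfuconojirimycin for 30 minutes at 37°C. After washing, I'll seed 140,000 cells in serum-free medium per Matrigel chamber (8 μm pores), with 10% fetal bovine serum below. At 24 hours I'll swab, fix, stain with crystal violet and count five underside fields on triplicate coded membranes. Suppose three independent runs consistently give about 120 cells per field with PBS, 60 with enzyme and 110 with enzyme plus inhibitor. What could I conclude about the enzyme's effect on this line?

Fewer cells beneath the membrane could reflect death or slower division as well as reduced invasion. Division is a poor explanation for a twofold difference, because controls would need roughly one extra doubling in 24 hours, and HuH28 is a slow-growing line seeded here without serum. Killing would have to remove about half the cells, which is unlikely after 30 minutes with an enzyme that trims terminal sugars. Rescue by the inhibitor also argues against a toxic contaminant or protease in the preparation, although it cannot exclude death caused by defucosylation itself. A viability count on parallel wells at 24 hours would cover that remote possibility.

The chamber does combine attachment, matrix penetration and movement towards serum, so a defect in any of these could lower the count. That limits claims about mechanism without undermining the measured effect.

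The supported conclusion is that fucosidase pretreatment reduces Matrigel invasion by HuH28 cells by about 50%. The inhibitor restores counts to about 92% of control, preventing roughly five-sixths of the loss, which indicates dependence on catalytic activity. This is consistent with surface fucose promoting invasion in this line, though it does not identify the glycoproteins or the step affected.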